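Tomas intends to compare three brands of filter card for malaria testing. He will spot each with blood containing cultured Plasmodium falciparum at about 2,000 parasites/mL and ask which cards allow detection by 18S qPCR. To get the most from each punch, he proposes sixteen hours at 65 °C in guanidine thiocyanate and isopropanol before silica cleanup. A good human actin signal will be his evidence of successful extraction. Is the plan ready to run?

The incubation needs changing, or Tomas may reject three perfectly good cards. In spots this dilute, overnight heating in that buffer wipes out the parasite signal and improves actin, so his control would endorse the false negatives. Why this happens is unsettled, but brief lysis prevents it. He should give every card one hour at 65 °C in 3 M guanidine thiocyanate with 16.7% isopropanol and then purify without a pause. Each batch needs a blank and a low-density positive spot on a proven card. He should compare brands only when that positive amplifies and the blank does not.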